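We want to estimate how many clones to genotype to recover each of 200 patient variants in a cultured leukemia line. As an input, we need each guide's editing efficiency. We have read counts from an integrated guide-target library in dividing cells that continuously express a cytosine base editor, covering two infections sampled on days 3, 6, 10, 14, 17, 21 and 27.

Recovering one edited clone takes about 1/p clones at efficiency p, so underestimating p inflates the workload.

Suppose active cells form fraction a of the culture, and fraction e of them are edited. Reads measure approximately a × e. Permanence keeps e from falling, but any growth cost shrinks a, regardless of coverage. Measurements can therefore sag and diverge from about week three.

Days 10–17 are a provisional plateau. Verify that editing there is near maximal and consistent across days and infections. Then, per infection, guide and position, estimate p = Σ edited reads / Σ total reads over the stable days only.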